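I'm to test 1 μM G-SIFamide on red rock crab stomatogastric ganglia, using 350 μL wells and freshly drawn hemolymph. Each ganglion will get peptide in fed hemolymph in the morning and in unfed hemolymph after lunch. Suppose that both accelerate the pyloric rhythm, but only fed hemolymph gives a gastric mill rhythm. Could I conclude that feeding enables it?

I'd be comparing a first encounter with a repeat, and renewing a dose needn't renew its effect. Lung cells dosed with chromate for weeks can hold less chromium than after one day, for unknown reasons, even while growing poorly. My unfed condition carries all the exposure history, so fading alone could manufacture a feeding effect.

That's only a suspicion in this species. In Cancer borealis, though, one exposure in hemolymph suppresses gastric mill activation for hours and spares pyloric acceleration, so I couldn't draw the conclusion. Giving fed hemolymph with peptide twice should reveal any carryover. For the feeding question, I'll randomize fresh ganglia to one exposure each and compare prolonged inferior cardiac bursts, without insisting on lateral and dorsal gastric alternation.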